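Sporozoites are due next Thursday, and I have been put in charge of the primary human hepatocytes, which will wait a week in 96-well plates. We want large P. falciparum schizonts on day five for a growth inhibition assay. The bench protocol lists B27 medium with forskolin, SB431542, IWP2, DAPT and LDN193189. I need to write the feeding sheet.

I will choose one additive for its effect on schizont size. That means 0.5 µM IWP2 in serum-free Williams' E with B27, renewed daily from the day after plating and continued after inoculation. The listed cocktail maintains differentiation, but will probably yield fewer, smaller parasites than B27 alone, despite containing three individually useful compounds. Since benefits cannot simply be added up, any combination must first outperform both plain B27 medium and its best lone ingredient, with donor and sporozoite batch held constant.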